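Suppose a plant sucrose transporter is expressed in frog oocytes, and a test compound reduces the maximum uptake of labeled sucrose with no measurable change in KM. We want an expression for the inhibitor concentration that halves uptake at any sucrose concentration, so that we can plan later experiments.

With sucrose S, inhibitor I, and competitive and uncompetitive constants Kic and Kiu,

v = Vmax × S/[KM(1 + I/Kic) + S(1 + I/Kiu)].

Halving v gives

IC50 = (KM + S)/(KM/Kic + S/Kiu).

Thus IC50 runs from Kic at low substrate to Kiu at high substrate. A noisy KM cannot prove these equal, and the model ignores earlier exposure. At the human serotonin transporter, seemingly noncompetitive noribogaine gains about threefold potency with high substrate before and during uptake. Sucrose transporters may or may not follow suit. Therefore, measure IC50 at KM/20 and 5 × KM, with and without sucrose preincubation, keeping inhibitor exposure equal.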